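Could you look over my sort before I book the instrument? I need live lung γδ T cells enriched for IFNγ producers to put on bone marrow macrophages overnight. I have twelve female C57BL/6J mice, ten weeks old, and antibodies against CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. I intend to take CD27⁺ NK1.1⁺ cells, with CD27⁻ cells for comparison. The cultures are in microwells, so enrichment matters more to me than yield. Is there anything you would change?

Your gates are suitable. NK1.1 becomes misleading when the usual scheme is carried into FVB/n mice, where it favors CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. Your mice are C57BL/6J, in which it is higher on the CD27⁺, IFNγ-biased cells you want. Go ahead as planned.

1. Prepare lung cell suspensions and pool them as needed. Budget for roughly 5,000 sorted γδ T cells per lung. CD27⁺ cells are a minority of these, and your double-positive cells will be fewer still, so work out how many wells you can fill. Keep separate pools if you need biological replicates.

2. Stain with your panel and a viability dye. Prepare single-color compensation controls and fluorescence-minus-one tubes for CD27 and NK1.1.

3. Select lymphocytes by scatter, then singlets, live cells, and CD45⁺ CD3⁺ TCRδ⁺ events. Draw the last gate carefully, since NK cells and many αβ NKT cells also carry NK1.1 and make IFNγ.

4. Position the CD27 and NK1.1 boundaries from the control tubes. Collect CD27⁺ NK1.1⁺ cells into cold complete medium, and collect CD27⁻ cells separately as your IL-17-biased comparison.

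5. Rerun a small portion to check purity. The double-positive tube should hold few CD3-bright, PD-1-high events, which would point to stray Vγ6⁺ cells.

6. Give spare cells from each tube three hours with PMA, ionomycin and brefeldin A, then fix, permeabilize and stain for IFNγ and IL-17A. Expect the double-positive cells to lean toward IFNγ and the comparison cells toward IL-17A.

7. Add equal numbers of the remaining, unstimulated cells to the macrophages, and include wells of macrophages alone.

When you interpret the cultures, treat both fractions as enriched populations. Some CD27⁻ cells can express IFNγ too, so those wells are not a strictly IFNγ-free control.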